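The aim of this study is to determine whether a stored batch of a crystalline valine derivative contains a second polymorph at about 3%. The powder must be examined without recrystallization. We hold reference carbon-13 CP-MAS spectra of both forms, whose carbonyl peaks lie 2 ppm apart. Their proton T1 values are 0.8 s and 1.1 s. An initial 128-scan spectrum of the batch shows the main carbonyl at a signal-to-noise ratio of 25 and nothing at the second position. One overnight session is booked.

A hasty report would call the batch pure, although a 3% component would lie below the noise in the initial spectrum. More scans are needed, and the question is whether we can afford them.

When protons take many minutes to relax, adequate averaging can take months, and dry milling with a little anhydrous CuCl2 is worth considering to speed recovery. Here both forms have a T1 near one second, so that obstacle is absent. We will pack the batch untreated, which also avoids converting the polymorph we are seeking.

We will use a 5.5 s recycle delay, five times the longer T1, so that both forms recover essentially fully. Collecting 8,192 scans will take about 12.5 hours and should raise signal-to-noise roughly eightfold. A 3% component of similar linewidth would then stand about six times above the noise.

Carbonyl areas will be converted to fractions using weighed mixtures of the reference forms, since cross-polarization efficiencies may differ. If no second peak emerges, we will state the result as an upper limit.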